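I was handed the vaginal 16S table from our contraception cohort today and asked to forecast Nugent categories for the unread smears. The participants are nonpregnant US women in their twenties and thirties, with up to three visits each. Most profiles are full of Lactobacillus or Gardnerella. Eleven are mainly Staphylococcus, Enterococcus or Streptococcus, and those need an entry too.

My instinct is to give four points for missing lactobacilli, add nothing for cocci, and call all eleven intermediate. But that treats read fractions as cell counts. I need to go by how each subtype's smears actually score, and Enterococcus and Staphylococcus communities most often land at 0–3. Just one to four Lactobacillus-like rods per field would score 2 without other scored morphotypes, though that explanation is untested.

So I need subtypes first. I'll align taxon names with VALENCIA, compare my proportions p with each centroid q using θ = Σpq / (Σp² + Σq² − Σpq), and take the highest, inspecting poor or close matches.

Anything in IV-C2 (Enterococcus) or IV-C4 (Staphylococcus) gets "most likely 0–3, possibly higher." I won't extend that to Streptococcus, IV-C1, because IV-C as a whole gives mixed results.

These expectations rest on rare subtypes, so I'll check them against blinded readings and note how many different women my samples represent. Where a slide disagrees, I'll ask for separate rod and coccus counts before blaming either measurement.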